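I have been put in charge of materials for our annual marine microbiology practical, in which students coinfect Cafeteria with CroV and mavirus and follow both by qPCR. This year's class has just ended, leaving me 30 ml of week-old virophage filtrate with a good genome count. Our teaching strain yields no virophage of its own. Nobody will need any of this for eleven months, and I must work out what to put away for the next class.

My instinct is to freeze the filtrate, but that reportedly destroys infectivity. The evidence is slight, so I'll compare thawed and refrigerated portions in coinfections. Meanwhile, I need cells to carry the virophage for me. I'll filter twice at 0.22 µm, inoculate our strain without CroV, and allow a week for integration. Then I'll clone by dilution and cryopreserve qPCR-positive clones. Before class, I'll thaw one, induce with CroV, and amplify the small harvest once in unmodified cells, at multiplicities of 0.1 for CroV and at most 0.01 for virophage. I'll rehearse that this term.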